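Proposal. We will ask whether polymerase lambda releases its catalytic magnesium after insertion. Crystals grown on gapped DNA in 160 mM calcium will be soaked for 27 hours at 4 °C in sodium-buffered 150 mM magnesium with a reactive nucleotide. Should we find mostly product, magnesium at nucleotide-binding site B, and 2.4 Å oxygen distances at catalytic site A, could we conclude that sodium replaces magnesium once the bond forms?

Review. This argument proposes a third occupant for a site without establishing that the first ever left. When the first and third look alike by the chosen measure, persistence is easily mistaken for two rounds of replacement. Evidence of reaction can't separate these accounts, since product collects over hours and occupancy belongs to the moment of freezing.

Your first occupant is calcium, and both it and sodium lie about 2.3–2.5 Å from oxygen. You could therefore announce a metal-release step on the strength of an ion carried over from crystallization.

Under these conditions, calcium can still fill around 70–80% of site A. Neither a fully exchanged site B nor majority product excludes it. The retention is unexplained and its size comes from a single crystal form, but it is the first model to test.

Please refine a calcium/magnesium mixture from 0.7/0.3 and from other starting ratios, keeping the total at most one and B-factors near the ligands'. Let site B and the product fraction vary independently. As a cross-check, refine calcium alone to occupancy p. For a full site, the calcium fraction is roughly (18p − 10)/8, so p near 0.56 is compatible with none, while 0.9 implies about 80%. Propose sodium only if the long distances come without excess scattering.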